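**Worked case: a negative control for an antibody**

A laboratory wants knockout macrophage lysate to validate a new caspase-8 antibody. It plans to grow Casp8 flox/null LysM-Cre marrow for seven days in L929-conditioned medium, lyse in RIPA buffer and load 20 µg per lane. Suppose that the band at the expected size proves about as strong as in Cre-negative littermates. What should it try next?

The control is defined by its starting genotype, yet harvested after extensive growth. If the intended defect impairs survival, growth collects the exceptions. Slow-growing mycobacteria illustrate this: mutants in their essential ESX-5 secretion system tend to be recovered with unrelated membrane leaks that let them live without it.

The essential item here is caspase-8 in early progenitors, and the likely exceptions are cells in which Cre never cut. Their lysate would contain real caspase-8, so a good antibody could be discarded as nonspecific.

First test the macrophages' DNA by PCR, where a persisting floxed allele would indicate escape. Then remake the control from flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, which can yield deficient macrophages without Ripk3 deletion or necrostatin-1. Dropping the null allele seems backward, but requiring two excisions may postpone protein loss past the vulnerable stage. That explanation is untested, and success varies by laboratory, so change donor and medium together and check the outcome. Harvest on day 7, and confirm deletion by PCR and with an established antibody before judging the new one.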